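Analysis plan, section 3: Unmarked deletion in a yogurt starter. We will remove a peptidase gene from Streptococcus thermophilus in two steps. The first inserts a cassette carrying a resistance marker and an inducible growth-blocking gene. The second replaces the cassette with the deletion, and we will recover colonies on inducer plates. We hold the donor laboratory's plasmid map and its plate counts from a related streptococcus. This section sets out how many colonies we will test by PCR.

Plate counts for an inducible cassette apply only to the variant and host that produced them. Variants that behave alike in one species can differ a thousandfold in a relative because of one repressor residue. That evidence comes from a few oral streptococci, so we will measure performance in our starter and allow for complete failure.

We will sequence the repressor, promoter, ribosome binding site and toxin gene, and check the host for a matching antitoxin. We will then insert several variants at the peptidase locus in parallel and plate dilutions of several clones of each. The primary measure, R, is CFU/mL without inducer divided by CFU/mL with it.

A variant will advance if R reaches 1,000 and uninduced growth is normal. If R is near one, we will change variants and test a second locus.

For replacement frequency f, the expected correct fraction is p = f/(f + 1/R). Testing ln(0.05)/ln(1 − p) colonies gives a 95% chance of a hit. We will include a no-DNA control, confirm marker loss, sequence the deletion and complement any phenotype.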